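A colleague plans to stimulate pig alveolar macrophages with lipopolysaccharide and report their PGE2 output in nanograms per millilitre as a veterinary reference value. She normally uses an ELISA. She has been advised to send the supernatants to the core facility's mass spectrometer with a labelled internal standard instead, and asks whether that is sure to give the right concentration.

Yes, isotope-dilution liquid chromatography–tandem mass spectrometry measures PGE2 separately, provided PGD2 is resolved. Better accuracy than ELISA remains unproven here. ELISA alone can read notably higher, as one kit does with mouse marrow macrophages after 24-hour Pam3CSK4 stimulation. Labs disagree, so she should check her pig cells.

She should run three or four supernatants both ways, plus stimulated, indomethacin-treated supernatant with and without verified PGE2 near sample level, recalibrating and repeating if either misreads that spike. Unless ELISA recovers it and matches on samples, she should report the spike-checked mass spectrometry values.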